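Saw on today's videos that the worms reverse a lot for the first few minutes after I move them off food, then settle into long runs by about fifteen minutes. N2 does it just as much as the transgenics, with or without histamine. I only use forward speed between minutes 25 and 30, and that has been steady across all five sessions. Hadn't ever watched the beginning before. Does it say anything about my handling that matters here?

No, that's normal behavior, and nothing you describe suggests a handling problem. Worms just taken off food make frequent reversals and turns, called local search, then switch to long runs, called global search or dispersal, over roughly fifteen minutes. Being picked can add a brief burst of activity, but the pattern appears even with very gentle transfers.

N2 and the transgenics do it equally, with or without histamine, so there's no sign that the transgene or drug is affecting it. Your window starts about ten minutes after they settle, and steady speeds across five sessions suggest your transfers are consistent. Keep the same routine and carry on measuring at 25 to 30 minutes.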